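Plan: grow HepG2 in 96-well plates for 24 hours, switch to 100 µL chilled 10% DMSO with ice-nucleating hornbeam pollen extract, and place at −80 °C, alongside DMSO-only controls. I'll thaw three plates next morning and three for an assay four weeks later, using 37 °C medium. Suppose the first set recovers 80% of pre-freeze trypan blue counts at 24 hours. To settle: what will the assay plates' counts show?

Let's separate what the two sets share from what differs. Both experience the same DMSO exposure, nucleation, cooling and thaw, which is where most cells are lost. The pollen extract limits the deep supercooling that 100 µL wells otherwise undergo, and its job is finished once ice forms. All of that is already reflected in our 80%. The only new factor is about 27 more days in the freezer.

Could the cells deteriorate in that time? At −80 °C we are above the glass transition of the concentrated DMSO solution, roughly −120 °C, so slow chemistry and ice recrystallisation remain possible. To fall from 80% to 50%, though, we would need to lose about 11% of the surviving cells every week. Established lines in 10% DMSO generally tolerate several weeks at a steady −80 °C, with substantial decline developing over months. As a rough estimate, a loss of zero to 3% per week leaves us between 70% and 80%.

Could the small wells dry out or warm up? The vapour pressure of ice here is only about 0.05 Pa, so we would expect a covered well to lose well under 1 mg of its roughly 100 mg in a month. Plates do warm quickly when taken out, but brief door openings should have little effect on sealed plates boxed at the back of the freezer.

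So we expect the assay plates to give counts close to the first set, roughly 70–80% of the pre-freeze value at 24 hours after thawing, with any storage loss small enough to be hard to distinguish from counting scatter. The DMSO-only controls should be lower and more variable at both times because their wells nucleate late and unevenly. We can keep the four-week plan, thawing and counting exactly as before.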